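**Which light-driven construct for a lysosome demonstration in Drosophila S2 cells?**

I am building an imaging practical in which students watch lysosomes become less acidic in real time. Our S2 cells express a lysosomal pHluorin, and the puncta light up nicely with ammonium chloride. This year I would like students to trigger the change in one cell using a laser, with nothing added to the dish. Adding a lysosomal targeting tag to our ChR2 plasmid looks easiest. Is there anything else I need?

**Best answer**

You need a different opsin, namely lysosome-targeted NpHR3.0. Choosing a proton channel sounds sensible, but lysosomes have an active proton pump, V-ATPase, and what matters is the net response. With that pump working, ChR2 drives the lumen more acidic. It only gives the expected alkalinisation after a blocker such as bafilomycin A1. Imaging pHluorin would also open ChR2, since both use blue light.

NpHR3.0 moves chloride and raises lysosomal pH with no inhibitor. Tag it with mCherry, check that it reaches the lysosomes, and record a baseline using minimal 488 nm light. Then illuminate your chosen cell at 594 nm. Have students plot F/F0, the background-corrected signal divided by its value before stimulation. Allow one to three minutes for brightening. Include a dish with the tag and reporter alone, and use the lowest effective laser power at which that dish stays flat.

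Rehearse before the class, because this behaviour is established in human HEK293T cells and may differ in flies. Should the direction surprise you, repeat with bafilomycin. A reversal points to V-ATPase.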